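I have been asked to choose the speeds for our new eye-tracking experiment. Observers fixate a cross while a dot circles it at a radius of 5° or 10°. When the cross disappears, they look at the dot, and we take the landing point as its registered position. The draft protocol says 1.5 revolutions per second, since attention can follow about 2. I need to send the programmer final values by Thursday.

Each landing point will come from two things: attention follows the dot, and then a saccade is made to it. The saccade degrades at much lower speeds, falling inside the orbit even after a long preview. On our outer ring, I should expect the draft speed to cost about 40% of the amplitude. That seems to involve saccade programming, so I could not call it perceived position.

What I need is a ceiling based on gain, or amplitude divided by radius. Gain is roughly 0.39 + 0.56 exp(−0.010v), where v = 2πRf is linear speed for radius R in degrees and rate f in rev/s. I can tolerate 0.85, which allows about 20°/s. Dividing by 2πR gives me 0.64 rev/s at 5° and 0.32 at 10°. If we want one rate, it must be 0.32.

The scaling with linear speed is less certain than the undershoot, so I will pilot stationary dots and speeds either side of both ceilings. I will blank the dot at saccade onset, keep the short saccades and refit the curve before we commit.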